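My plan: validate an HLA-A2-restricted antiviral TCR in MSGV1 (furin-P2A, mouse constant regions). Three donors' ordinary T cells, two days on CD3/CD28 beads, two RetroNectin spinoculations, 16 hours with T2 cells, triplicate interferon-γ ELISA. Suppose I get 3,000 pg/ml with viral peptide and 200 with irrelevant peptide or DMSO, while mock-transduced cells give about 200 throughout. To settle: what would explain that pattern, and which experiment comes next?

Two comparisons support this result, and each cancels different things. Transduced and mock cells share donor and bead activation, but differ in more than the intended receptor, because introduced chains can pair with endogenous ones. Any reactivity from those hybrids would not cancel against mock cells. It would, however, appear when the same transduced cells meet T2 cells with DMSO or irrelevant peptide, and those wells remain at 200 pg/ml. To explain the extra 2,800 pg/ml, a diverse set of hybrids would have to favour this particular viral peptide in all three donors, which is very unlikely. Mouse constant regions also promote correct pairing, and residual mispairing would mainly weaken the signal.

The viral and irrelevant peptide wells differ in another respect, since donors may already have memory cells against the virus. Mock cells carry that same repertoire and show no response. Transduction would have to enrich those rare cells enormously in every donor, and it offers no antigen-specific means of doing so. A stimulatory contaminant in the viral peptide should likewise have raised the mock values.

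The remaining difference lies between T2 cells and real targets. Peptide-loaded T2 cells can display far more epitope than infected cells and bypass antigen processing. This leaves the specificity comparison intact, but a modestly sensitive receptor could pass here and still miss naturally presented antigen.

The fifteenfold response is therefore best explained by the introduced TCR being functional and recognising the viral peptide on T2 cells, consistent with HLA-A2 restriction. The next experiment is coculture with HLA-A2-positive, processing-competent cells expressing the source protein, against antigen-negative and HLA-A2-negative counterparts, measuring interferon-γ and killing. A parallel T2 titration, from roughly 10 µM to 1 pM, will give functional avidity, with mouse TCRβ and multimer staining used to match receptor-positive cell numbers across donors.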